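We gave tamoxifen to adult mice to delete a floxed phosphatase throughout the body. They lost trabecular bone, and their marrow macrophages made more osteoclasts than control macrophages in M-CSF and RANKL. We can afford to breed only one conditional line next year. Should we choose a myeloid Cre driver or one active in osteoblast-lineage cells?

The choice depends on what produced the extra osteoclasts. The plated cells lacked the phosphatase, but they had also lived among mutant stroma, cytokines and hormones. On an additive scale:

Observed difference = G + H

G is the effect of gene loss within the cells, and H is any lasting priming or enrichment of precursors. H could be the entire difference, even in defined medium. Extra mice only measure the sum more precisely.

To eliminate H, take macrophages from floxed CreERt2 mice never given tamoxifen. Split each preparation between vehicle and 4-hydroxytamoxifen, starting at 300 nM for 72 hours. Confirm protein loss, then differentiate, including a submaximal RANKL dose.

Treated minus vehicle now equals G + D, where D is the drug's own effect. The same subtraction in Cre-negative littermate cells gives D. Subtract that to obtain G.

If G reproduces the original increase, choose the myeloid driver. If its confidence interval lies near zero and excludes that increase, other cells are likelier, with osteoblasts one candidate. Roles in earlier myeloid progenitors remain untested.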